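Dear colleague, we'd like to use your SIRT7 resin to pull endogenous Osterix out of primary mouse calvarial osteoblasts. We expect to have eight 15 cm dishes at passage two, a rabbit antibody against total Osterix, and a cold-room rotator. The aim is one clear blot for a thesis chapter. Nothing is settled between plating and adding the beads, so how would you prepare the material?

Gladly. Bear in mind that this bait erases the very feature it is thought to recognise, and that your cells contain enzymes that do likewise. Wherever that is so, the prey risks being converted to a poorly binding product before you collect it.

That is probably why ordinary osteoblast lysate gives up so little Osterix to SIRT7. Your antibody sees it whether acylated or not, so the input would reassure you while the pull-down suggested that the two barely interact.

Preparation therefore starts a day before lysis, while acyl groups can still accumulate. Treat four dishes with 10 mM nicotinamide for 24 hours to hold back their sirtuins, and give the other four vehicle. Adding it only at harvest won't substitute.

Extract both sets cold in Tris-buffered saline with 1% NP-40 and protease and phosphatase inhibitors. Use about 500 µg of cleared lysate per 30 µg of bait, leave out NAD⁺, rotate overnight at 4°C and wash five times. I'll include tag-only resin for both. Blot the nicotinamide and vehicle samples side by side, and read each against its own input.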